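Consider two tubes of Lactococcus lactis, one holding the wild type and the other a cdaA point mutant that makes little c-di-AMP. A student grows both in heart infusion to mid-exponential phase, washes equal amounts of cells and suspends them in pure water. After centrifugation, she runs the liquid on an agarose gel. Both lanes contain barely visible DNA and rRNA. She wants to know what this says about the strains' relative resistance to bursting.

Bands arise when cells rupture, and cells rupture when internal pressure exceeds what their walls can bear. Water adds to the pressure they already carry, which probably depends on their last growth medium, although this explanation is inferred. Heart infusion, glucose-M17 or salted broth can thus leave both strains below breaking point, and washing does not erase that protection.

It follows that she must change the final culture. She should dilute both starters 1:100 into unsalted glucose-yeast extract broth, harvest at OD600 0.5 and repeat the shock, expecting stronger mutant bands. A separate mutant culture with 0.2 M NaCl tests rescue.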